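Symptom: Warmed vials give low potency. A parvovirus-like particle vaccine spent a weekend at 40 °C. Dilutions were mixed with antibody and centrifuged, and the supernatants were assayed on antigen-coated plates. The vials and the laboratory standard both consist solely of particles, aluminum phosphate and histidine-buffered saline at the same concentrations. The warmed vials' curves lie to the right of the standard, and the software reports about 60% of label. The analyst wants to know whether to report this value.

The vials have the same composition as the standard, and neither contains a preservative. A shared standard becomes misleading when a soluble ingredient, notably thimerosal, accompanies only some supernatants onto the plate. It can lower their maximum signal and change their slope, perhaps by acting on the coating antigen or antibody, and each formulation then needs its own unstressed reference. No such ingredient is present here, so use the laboratory standard as usual.

1. Confirm that coating and antibody concentrations were set by checkerboard titration, and that the dilution steps, roughly 1.5- to 2.2-fold, span the curve.
2. Confirm that the standard was kept at 4 °C, is within its assigned life and was run beside the vials. A decayed standard would understate the loss.
3. Check that all suspensions were handled alike. They should be blocked 1:1 in casein with 0.05% Tween-20 for an hour, serially diluted, rotated with antibody overnight at 4 °C and spun at 1,600 × g for three minutes before the supernatant is assayed.
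4. Fit the standard's optical density to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), with x as nominal antigen concentration.
5. Keep that top, bottom and slope for the warmed vials, and estimate only EC50. Inspect the residuals to confirm that the shape fits.
6. Calculate percent remaining as 100 × standard EC50/vial EC50.
7. Apply the routine acceptance checks. Known dilutions should recover 80–120%, relative standard deviations should be within 20%, and the result should exceed your quantification limit.

If these checks pass, report the value. The rightward shift means that more vaccine is needed to capture the same amount of antibody, as expected when native antigen has been lost. No additional reference or correction is needed.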